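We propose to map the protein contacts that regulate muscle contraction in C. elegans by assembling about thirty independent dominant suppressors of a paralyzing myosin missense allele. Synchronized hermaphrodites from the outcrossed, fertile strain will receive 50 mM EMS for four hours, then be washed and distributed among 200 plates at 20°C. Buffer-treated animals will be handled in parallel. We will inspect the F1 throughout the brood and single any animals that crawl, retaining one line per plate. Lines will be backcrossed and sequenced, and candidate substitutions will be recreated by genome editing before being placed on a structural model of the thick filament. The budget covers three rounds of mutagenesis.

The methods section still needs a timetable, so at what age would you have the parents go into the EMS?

A crawling F1 is useful only if its germline carries the suppressor, so I need to ask when EMS damage becomes a permanent mutation. EMS ethylates guanine, and the sequence changes only when that base mispairs during replication, which need not happen at the first opportunity. Sperm and meiotic cells exposed in a late L4 or adult will not replicate their DNA again until after fertilization. The mutation could then arise in just part of the embryo, giving an animal with suppressed muscle but only paralyzed offspring. With three rounds to find thirty lines, that is a costly risk.

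Treating younger larvae leaves several germline divisions in which mutations can become fixed before gametes form. Siblings may then share a suppressor, but keeping one line per plate already handles that.

I would put the parents into EMS at L2, about 20 hours after feeding arrested L1s at 20°C. Since a paralyzed strain may grow slowly, time its first molt on a spare plate, and confirm that each candidate gives crawling F2 before backcrossing.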